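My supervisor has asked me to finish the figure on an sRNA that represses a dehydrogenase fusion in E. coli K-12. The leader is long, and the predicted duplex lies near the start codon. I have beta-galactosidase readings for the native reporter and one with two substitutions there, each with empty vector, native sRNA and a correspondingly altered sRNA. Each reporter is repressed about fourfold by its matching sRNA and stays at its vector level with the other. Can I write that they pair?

A rescue experiment works when the target edit restores the contacts that repression needs and the sRNA edit destroyed. That can go wrong when the same sRNA bases pair at two places on a message. Repairing just one may then give no rescue, or leave the reporter sensitive to native sRNA. With either symptom, I would search for further matches and compensate them individually and jointly.

Neither symptom is present. The altered reporter regains full repression with the altered sRNA, so no required contact remains broken. It also ignores the native sRNA, so no untouched site is sustaining repression. This is a clean specificity switch from a single site, and the length of the leader doesn't change that reading.

I'll make the usual figure. For each reporter, I'll divide its empty-vector activity by its activity with each sRNA, plot the replicates, and draw the duplex with the substitutions marked. The legend will say that the sRNA represses this fusion by pairing directly at that site. No further constructs are needed.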